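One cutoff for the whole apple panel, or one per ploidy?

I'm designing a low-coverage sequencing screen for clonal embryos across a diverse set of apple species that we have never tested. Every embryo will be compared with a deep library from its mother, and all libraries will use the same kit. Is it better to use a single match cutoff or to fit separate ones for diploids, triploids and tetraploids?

Add two low-coverage replicates of each mother's DNA, and let their scores decide the grouping. Both of your options assume that trees of equal ploidy have similar error rates. Most apples behave normally, but some tetraploids mismatch their own deep libraries badly while others made with the same kit do not. Homozygous match can drop by over ten percentage points, so even a tetraploid-only cutoff could label their clones outcrossed.

Make the replicates with the embryos, at about 3X and ideally from independent extractions. Score homozygous and heterozygous matches separately, then compare mothers, including a well-behaved one of matching ploidy. One low replicate calls for a repeat. Two call for checking the deep library's identity, the mapping and the calling.

Use shared fifth-percentile cutoffs, fitted to replicates and known clones, for all mothers whose replicates agree. Fit a separate baseline for those with a lasting gap. How often that looser standard falsely calls clones isn't established, so get support from flow cytometric seed screening or deeper genotyping before you publish those families.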